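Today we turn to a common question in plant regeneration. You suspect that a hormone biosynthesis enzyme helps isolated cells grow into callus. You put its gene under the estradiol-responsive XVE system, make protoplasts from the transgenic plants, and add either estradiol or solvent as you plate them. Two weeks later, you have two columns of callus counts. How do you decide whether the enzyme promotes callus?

Most of you would divide one column by the other. But what is in your denominator? Those cells carry the construct, and XVE can allow some expression without estradiol. For a dose-sensitive gene, that trickle may produce the phenotype.

Call the wild-type efficiency W, the uninduced efficiency U, and the induced efficiency I. Then I/U = (I/W)/(U/W). Imagine that the trickle doubles callus formation and induction adds nothing further. Your ratio is one, and you have missed a doubling. Testing only the genotype-by-dose interaction misses it too.

So your main comparison must be transgenic against identically treated wild type, at every dose, zero included.

Here is how you set it up. First find when your cells start dividing, because induction just before then can outperform induction at plating. Typically you will try days 0 and 4. Prepare both genotypes side by side, at one density, in their usual hormone-containing medium. Each gets one untreated well and, for each day, four more wells: solvent, 0.1, 1 and 5 µM estradiol, all at 0.1% DMSO. You now have eighteen wells, and the top dose is the first you can spare.

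On day 14, calculate calli per protoplast plated. Do this with three separate isolations, entering isolation as a block and averaging subsamples within each well. Compare genotypes treatment by treatment, with a multiple-testing correction. Comparisons within the line then locate the best schedule.

Next, run RT-qPCR on wild-type, uninduced and induced cells, and graph efficiency against transcript level. Think of uninduced as a possible low dose. Because insertion site and cell quality can also shift the baseline, confirm with another line. For a YUC enzyme, see whether low IAA imitates the gain and yucasin reduces callus.

This advice rests on one gene in one culture system, and lines differ, so check yours. Where uninduced expression and phenotype both match wild type, you may go back to your two columns.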